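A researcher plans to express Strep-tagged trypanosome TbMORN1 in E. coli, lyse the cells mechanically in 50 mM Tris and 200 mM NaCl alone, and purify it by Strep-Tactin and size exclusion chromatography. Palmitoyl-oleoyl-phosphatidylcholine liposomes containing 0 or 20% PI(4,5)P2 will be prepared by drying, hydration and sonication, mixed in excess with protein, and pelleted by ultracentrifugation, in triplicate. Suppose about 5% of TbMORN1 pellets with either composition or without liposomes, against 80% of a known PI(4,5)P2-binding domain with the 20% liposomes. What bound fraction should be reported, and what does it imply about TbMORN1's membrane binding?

I picture TbMORN1 folding in the E. coli cytoplasm, then meeting membrane fragments at lysis. With no detergent, it could carry some phosphatidylethanolamine or phosphatidylglycerol through both columns. Might it reach the assay with its binding sites already filled?

To hide real binding, those lipids would have to occupy nearly every molecule and stay put. Yet the protein spends hours being washed and gel-filtered in lipid-free buffer, then meets excess liposomes containing 20% PI(4,5)P2. E. coli does not make this lipid, and a weak substitute in a surface headgroup site should leave or be outcompeted. A lipid that stayed through all that would more likely be buried by its acyl chains, which need not block a membrane-binding surface. Even a fifth of the protein remaining free and binding well would lift the pellet visibly above background. Carryover is plausible, but complete masking is unlikely.

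Next I follow it into the centrifuge. Small sonicated vesicles can sediment poorly, leaving bound protein in the supernatant. However, the control domain reaches 80%, so the PI(4,5)P2 vesicles both pellet and display their headgroups. Protein and vesicles stay together during the spin, with no described wash to strip binding, and only 5% of TbMORN1 sediments alone, so it remains soluble.

I would report a bound fraction of about 0%, since 5% with liposomes minus 5% without leaves nothing. TbMORN1 shows no detectable binding to these liposomes, with or without PI(4,5)P2, which argues against direct PI(4,5)P2-driven membrane binding. Other lipid compositions or partner-mediated association in the parasite remain untested.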